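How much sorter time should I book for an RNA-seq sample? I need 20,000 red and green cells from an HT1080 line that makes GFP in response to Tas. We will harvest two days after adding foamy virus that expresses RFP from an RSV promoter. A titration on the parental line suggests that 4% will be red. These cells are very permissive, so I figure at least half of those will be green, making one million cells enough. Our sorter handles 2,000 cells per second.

Measure the green share of red cells in a small, low-multiplicity pilot before you book, and until then budget for one tenth. The RSV promoter makes RFP whether or not the virus gets Tas going from its weak internal promoter. Silent and defective genomes can therefore give red cells, and they may well be the majority even in a permissive line.

The input you need is N = k/(f × p), where k is your target, f is the red fraction and p is the green share. That gives 20,000/(0.04 × 0.1), or five million cells. Allow about 42 minutes per sample, then add setup time and extra cells for sorting losses. Your million would contain only about 4,000 targets.

One tenth is a thinly supported starting value, so replace it with your pilot result. Pilot any treatments too, because a share of 0.01 at the same red fraction means fifty million cells and about seven hours.

A virus with RFP joined to Tas by 2A would show much better overlap, but only because inactive infections would go unmarked. Do not count on it to shorten the sort.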